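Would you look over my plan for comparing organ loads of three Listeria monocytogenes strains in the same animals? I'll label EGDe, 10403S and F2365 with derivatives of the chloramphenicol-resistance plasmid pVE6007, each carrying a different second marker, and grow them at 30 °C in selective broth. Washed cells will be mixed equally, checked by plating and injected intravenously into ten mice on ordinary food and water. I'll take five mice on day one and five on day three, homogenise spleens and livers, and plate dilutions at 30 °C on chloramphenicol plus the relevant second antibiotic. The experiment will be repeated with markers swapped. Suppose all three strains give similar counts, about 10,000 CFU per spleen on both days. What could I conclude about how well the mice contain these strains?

The plates count bacteria that still carry a plasmid, so the comparison with the inoculum assumes equal retention in broth and mouse. However, pVE6007 has a temperature-sensitive replicon. It is maintained at 30 °C but fails to replicate at about 37 °C, and these mice supply both that temperature and no antibiotic selection.

As the bacteria divide, existing copies are shared out until most descendants have none. The number of resistant cells then levels off even while the population expands. Ten net doublings, readily possible over two days, could hide a roughly thousandfold increase. Plating at 30 °C cannot restore a lost plasmid.

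This error would not cancel between strains, because a faster-growing strain simply produces more uncounted descendants. Equal inocula can thus give similar counts despite very different burdens. Swapping markers retains the same replicon and would reproduce the artefact.

The steady 10,000 CFU therefore shows neither containment nor equivalence between strains. It reflects surviving plasmid carriers, and true loads are probably much higher, especially on day three. Plating the same homogenates without antibiotics would reveal the total burden and the fraction still marked. The strain comparison needs stable chromosomal tags or strain-specific quantitative PCR, alongside those nonselective counts.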